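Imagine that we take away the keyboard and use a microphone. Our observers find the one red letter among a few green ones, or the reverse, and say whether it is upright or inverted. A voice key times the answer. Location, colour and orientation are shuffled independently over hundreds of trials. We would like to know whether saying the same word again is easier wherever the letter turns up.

Your instinct will be to compare each answer with the last. Suppose that shows a saving only when the location repeats. Have you shown that priming never travels? You have not, because an answer given two or more trials ago may help at locations where the latest answer does nothing. The evidence for that pattern is slim, so let your own recordings decide.

Score word repetition as plus or minus one half at each of eight lags, before discarding anything. Put them all into a mixed regression, alongside colour history, location history and word-by-location interactions. Now examine the saving at other locations. Test it at lag one, test it over older lags chosen beforehand, and test the difference. To claim strict specificity, you must exclude a meaningful saving in both.

Then sum those scores, discounting each by a fitted retention factor per trial, and let three spatial rules compete on AIC. One counts every location equally, one counts only the same location, and one fades exponentially with distance. Finally, draw the winner's predictions over your lag plot, because coming first does not guarantee getting the timing right.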